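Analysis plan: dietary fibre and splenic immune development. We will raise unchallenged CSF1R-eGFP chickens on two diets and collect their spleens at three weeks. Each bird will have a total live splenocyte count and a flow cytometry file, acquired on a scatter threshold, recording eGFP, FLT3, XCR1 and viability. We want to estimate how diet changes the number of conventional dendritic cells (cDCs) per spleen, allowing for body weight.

The diet model needs complete counts. Some splenic cDCs in these birds show little or no eGFP, so an initial reporter gate would drop about a fifth, and we cannot assume equal losses on both diets.

We will therefore select FLT3-high XCR1-positive cells from all live singlets, checking boundaries against fluorescence-minus-one controls. Their frequency multiplied by the live splenocyte count gives cDCs per spleen. Only afterwards will we record each bird's eGFP-positive and eGFP-negative fractions. The total including both fractions, with no fixed correction, will be the model's outcome.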